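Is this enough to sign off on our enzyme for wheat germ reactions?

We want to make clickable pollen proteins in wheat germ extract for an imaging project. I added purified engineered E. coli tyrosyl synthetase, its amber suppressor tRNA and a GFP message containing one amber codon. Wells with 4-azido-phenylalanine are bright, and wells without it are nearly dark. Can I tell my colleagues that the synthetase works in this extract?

Fluorescence reports that the suppressor tRNA was charged, whichever enzyme charged it. In tobacco BY-2 lysate, this tRNA and analogue give reporter with no engineered synthetase, apparently through host enzymes. Even a dead preparation could give your pattern there. That evidence is limited and may not extend to wheat, so test your extract.

Run replicate wells that keep the analogue and tRNA but receive buffer in place of synthetase. Alongside them, run complete reactions, a template-free blank and GFP without the amber codon. Subtract the blank from everything, then calculate the gain from your enzyme as (complete − synthetase-free)/amber-free GFP.

Sign off only if the complete wells are reproducibly brighter than the synthetase-free wells. A tie could mean either inactive enzyme or activity hidden by host charging. If both are nearly as bright as amber-free GFP, reduce the analogue or tRNA and titrate the enzyme from zero. If the synthetase-free wells sit at background, your original comparison is adequate for these conditions.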